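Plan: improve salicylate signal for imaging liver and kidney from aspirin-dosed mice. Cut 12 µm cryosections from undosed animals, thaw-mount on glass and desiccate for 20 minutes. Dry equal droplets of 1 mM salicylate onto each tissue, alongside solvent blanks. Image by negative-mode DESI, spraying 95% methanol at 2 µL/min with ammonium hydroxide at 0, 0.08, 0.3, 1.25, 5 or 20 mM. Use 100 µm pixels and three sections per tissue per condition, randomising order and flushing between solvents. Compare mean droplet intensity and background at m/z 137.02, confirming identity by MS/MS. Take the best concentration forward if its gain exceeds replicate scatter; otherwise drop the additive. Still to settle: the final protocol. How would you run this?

When the droplet lands, it rewets a section only 12 µm thick, so salicylate mingles with tissue salts, lipids and proteins as it dries. It will not be distributed exactly like drug delivered through the blood, but it should meet much of the same ion suppression. Testing liver and kidney separately gives us a reasonable setting for ranking solvents.

Next it waits for the spray. Free salicylic acid can slowly sublime, but with a pKa near 3 it should sit mainly as an involatile salt on tissue. It is also applied after desiccation, and random order keeps waiting time from tracking the additive. Metabolism should be negligible once the spot dries, and there is no aspirin present to hydrolyse or fragment into extra salicylate.

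The spray then dissolves it and carries it towards the inlet. Since it is already largely an anion, ammonia may add little, or may bring up competing lipid ions. That is what we are testing, and the roughly fourfold steps from 0.08 to 20 mM should catch both a low optimum and suppression at the top. Flushing limits carryover of the volatile additive. Endogenous hydroxybenzoates share this mass and can fragment similarly, but solvent blanks on undosed tissue reveal their contribution.

Could the spot be too generous? Drying may leave more salicylate per area than dosing would, so the size of any gain may not transfer exactly. However, aspirin can produce tissue levels of very roughly hundreds of micromolar, so we are not optimising for a trace analyte. Each pass also samples only part of the deposit amid abundant tissue material, making complete saturation an unlikely reason to miss a useful gain.

I would go ahead as planned, taking the best concentration forward if its gain exceeds the scatter and otherwise dropping the additive. I am reasonably confident that the risk of choosing a materially worse solvent is low.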